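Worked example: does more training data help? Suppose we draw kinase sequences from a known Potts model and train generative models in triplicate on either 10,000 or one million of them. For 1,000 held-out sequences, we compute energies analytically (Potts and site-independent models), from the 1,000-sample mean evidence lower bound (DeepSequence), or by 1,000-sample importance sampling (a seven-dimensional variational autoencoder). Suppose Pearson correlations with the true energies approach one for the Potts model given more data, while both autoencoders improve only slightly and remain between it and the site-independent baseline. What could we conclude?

My first question is whether the energies are comparable, since only the Potts and site-independent values are exact. DeepSequence's evidence lower bound falls short of its log-probability by a gap that depends on how well the encoder approximates the posterior. Averaging 1,000 samples reduces noise but leaves that gap, so a good model could in principle look mediocre.

How large would the effect need to be? A constant gap does nothing to a Pearson correlation, so what matters is its variation between sequences. To drag a nearly perfect correlation down to, say, 0.9, an unrelated error would need about half the standard deviation of the true energies. For diverse kinase sequences, I would roughly expect an energy spread of tens of nats and gap variation of a few nats. That could shift the score a little, but is unlikely to create a substantial plateau. The other autoencoder also shows the same pattern under importance sampling, which should be fairly accurate with 1,000 samples in seven dimensions.

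I also notice that the Potts model has the advantage of belonging to the family that generated the data. Its approach to one is expected as estimation error shrinks. This limits how far I can generalise the ranking, but it also shows that the larger dataset contains enough information to recover the target.

I would conclude that more data helps the Potts model substantially because its error at 10,000 sequences was mainly due to limited sampling. Both autoencoders capture some dependence beyond single-site frequencies, but their small gain from a hundredfold increase points to limits in their architecture or training, so further data alone is unlikely to close the gap. That holds for these autoencoders on this Potts target. It does not establish that larger autoencoders would plateau, or that Potts models describe natural kinases better.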